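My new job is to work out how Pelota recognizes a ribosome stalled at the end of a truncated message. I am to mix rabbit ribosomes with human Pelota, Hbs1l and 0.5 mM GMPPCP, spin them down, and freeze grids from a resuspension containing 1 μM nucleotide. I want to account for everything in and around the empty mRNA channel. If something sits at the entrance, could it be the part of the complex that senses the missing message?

I would be tempted to call it the Hbs1l N-terminus, since yeast Hbs1 has its N-terminal domain assigned there. But maps of the mammalian complex lack that contact. The extension isn't visible even though the rest of Hbs1l is well resolved.

I would also be tempted to dismiss GMPPCP, since at 1 μM I'd expect it only in the GTPase. That is the assumption I most need to drop. My ribosomes will first sit in 500 times as much, and samples made this way can show GMPPCP-like density at the latch between h18, h34 and uS3. This rests on anecdote, so I need to check my own map. Perhaps the nucleotide enters the vacant channel early and stays through the spin, though it could also bind afterward.

I'll begin by tracing Pelota's β3′-β4′ loop, because it really does enter the channel. Next I'll write out every reagent with its maximum concentration over the whole preparation. Then I'll try GMPPCP in whatever compact density remains. I'll save homology for features that look like a fold or continue from a chain I have built.

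A good fit won't exclude a nucleotide that came along with the ribosomes. I'll look for existing empty-channel maps made with and without GMPPCP and view them at equal resolution. They need the same factors bound, or I could mistake a departed protein for a departed ligand. If the feature weakens without GMPPCP, I keep the assignment. If it stays, or the fit is bad, I try another nucleotide, an RNA fragment or a peptide, or build nothing.

Swapping or omitting GMPPCP would test this directly, provided the factors stay on. That costs a dataset, and omission might lose Hbs1l, so I'll do it last and only if my argument hinges on it.

If GMPPCP fits, I'll describe it as a probable reconstitution artifact, give the 0.5 mM figure, and leave it out of my recognition mechanism.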